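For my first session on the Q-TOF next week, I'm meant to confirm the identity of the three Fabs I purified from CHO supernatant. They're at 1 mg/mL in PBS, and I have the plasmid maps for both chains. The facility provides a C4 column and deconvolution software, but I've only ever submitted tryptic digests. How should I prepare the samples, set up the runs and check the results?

Run each Fab intact and reduced. Calculate average masses without signal peptides, subtracting 2.016 Da per disulfide (usually five intact). Include light chain and Fd (VH-CH1) homodimers, which CHO cells can secrete and which resemble Fab on gels.

Desalt 20 µg and dilute to 0.1 mg/mL in 0.1% formic acid. Treat another aliquot likewise after reduction with 20 mM DTT for 30 minutes at 37 °C.

Inject 0.5 µg onto the C4 at 60 to 80 °C, divert the salt to waste, and run 20 to 50% acetonitrile with 0.1% formic acid over ten minutes. Acquire m/z 600 to 4,000 in positive mode without fragmentation, with blanks between samples.

Deconvolute across 20 to 55 kDa, expecting agreement within about 2 Da. Check intact spectra for both homodimers, since finding both chains after reduction doesn't exclude a mixture. Common shifts are minus 17 for pyroglutamate from N-terminal glutamine and minus 4 per chain for surviving internal disulfides. Use a tryptic digest for unexplained or indistinguishable masses.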